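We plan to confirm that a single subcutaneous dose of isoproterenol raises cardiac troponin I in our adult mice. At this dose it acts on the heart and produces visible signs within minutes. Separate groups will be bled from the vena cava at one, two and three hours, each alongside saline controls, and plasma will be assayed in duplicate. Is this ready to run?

A few terminal samples after one dose can miss a passing signal, but that requires an unobserved stretch in which the response can unfold.

You get such a stretch with agents that make mice ill days later. Troponin can then rise while animals look healthy and be normal when they sicken, probably because release has subsided, leaving damage that routine histology may overlook. Results vary between labs, so people using those agents should check at about 24 and 48 hours, and at 6–8 if they can.

Your drug has no such silent interval. It acts within minutes, its cardiac injury develops rapidly, and your hourly samples cover the period when troponin is expected to rise. One to three hours is the appropriate schedule for this kind of injury. Go ahead with the three groups and compare each with its saline controls.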